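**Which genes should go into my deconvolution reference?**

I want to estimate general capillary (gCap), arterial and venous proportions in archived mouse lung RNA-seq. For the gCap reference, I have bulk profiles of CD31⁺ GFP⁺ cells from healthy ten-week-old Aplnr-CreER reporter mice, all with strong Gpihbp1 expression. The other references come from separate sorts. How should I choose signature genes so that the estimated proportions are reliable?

**Best answer**

Aplnr-CreER labels some arterial and venous endothelium along with gCap cells, so your reference is itself a mixture. In tissue, that minority is roughly one labeled cell in twenty-five, but tiny vessels can be overlooked and its share after sorting is unknown. Strong Gpihbp1 cannot settle this, because labeled venules also make it. Your model could therefore credit arterial or venous signal to gCap cells.

Fix the reference before choosing genes. Within CD31⁺ GFP⁺ cells, try excluding CD157⁺ venous cells and keeping the Kit-high fraction, using fluorescence-minus-one controls. These antibodies need validation, so compare the retained, rejected and parent fractions for transcripts you did not sort on: Slc6a2 and Amigo2 for veins, and Gja5 for arteries. Narrow the gates until those stop dropping or cells become too scarce.

Then profile that fraction and select genes that consistently distinguish it from every other reference, including the nonendothelial lung populations. If you cannot sort again, build the reference from computationally selected gCap cells in single-cell data.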